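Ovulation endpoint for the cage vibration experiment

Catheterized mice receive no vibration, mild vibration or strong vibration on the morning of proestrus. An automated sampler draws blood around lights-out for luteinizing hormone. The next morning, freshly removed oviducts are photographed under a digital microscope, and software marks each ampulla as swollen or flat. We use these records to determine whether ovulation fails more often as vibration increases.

1. Confirm that control ampullae contain oocytes, to validate the collection time.
2. Keep every oviduct marked flat, even when evening hormone levels stayed low, because oocytes shed early may have moved beyond the photographed region.
3. Open its full length with fine needles in buffered saline. Log oocyte number and location, since a downstream position suggests, without proving, early release.
4. Enter "no ovulation detected by collection" only if both oviducts are undamaged and empty throughout. Relying on the photographs could make a shift in timing look like failure.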